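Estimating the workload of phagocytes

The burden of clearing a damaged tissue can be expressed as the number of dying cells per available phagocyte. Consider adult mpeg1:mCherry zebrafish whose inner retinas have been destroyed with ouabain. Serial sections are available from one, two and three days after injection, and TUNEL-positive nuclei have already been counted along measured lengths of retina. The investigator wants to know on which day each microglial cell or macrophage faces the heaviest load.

The ratio depends on a complete denominator. Although mCherry marks essentially all leukocytes in undamaged retina, many apparent macrophages lack it on these days, so dividing by red cells inflates the workload and may shift its peak.

Instead, immunolabel L-plastin and count all positive cells with intact nuclei, ignoring reporter status. Confirm for each day that Mpx-positive neutrophils are rare and that H&E shows mainly macrophage morphology, subtracting neutrophils if necessary. Then divide TUNEL-positive nuclei by this count, both per 100 µm. The reporter's shortfall is unquantified, so no fixed correction can replace recounting.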